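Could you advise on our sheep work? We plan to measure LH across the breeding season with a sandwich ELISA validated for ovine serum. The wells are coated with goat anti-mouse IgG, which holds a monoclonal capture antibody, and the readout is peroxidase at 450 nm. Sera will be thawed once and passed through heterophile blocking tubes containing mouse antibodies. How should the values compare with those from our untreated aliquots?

Species cross-reactivity would be most people's first concern, but your assay is already validated for sheep.

I'm more interested in the overlap between what you add and what your plate binds. If a sample treatment supplies material that an assay reagent recognises, it may become part of the assay, and the readings no longer show simply what was cleaned away. Your coating could bind the blocker as well as the capture antibody. Competition might lower the signal, but it would be unsafe to assume so. False rises could pass for LH surges and put ovulation on the wrong day.

I can't predict the direction for your plate, but there is a good reason to look upward. The human LH assay on Beckman Access/DxI also uses goat anti-mouse antibodies. There, the tubes leave most samples nearly alone, yet drive a considerable minority to between twice and forty times their starting value, with no matching change on Roche. Binding of the blocker is the probable, unproven explanation.

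Before treating the collection, test paired aliquots from a range of ewes, including several sera known to be free of interference, since a single control could miss a sporadic effect. Measure the same pairs by an ovine LH method without anti-mouse reagents. Estimate your CV from replicates, flag changes exceeding 2.8 times that figure, and inspect individual ratios. If rises appear only on your plate, regard them as probable artifacts and leave the tubes out.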